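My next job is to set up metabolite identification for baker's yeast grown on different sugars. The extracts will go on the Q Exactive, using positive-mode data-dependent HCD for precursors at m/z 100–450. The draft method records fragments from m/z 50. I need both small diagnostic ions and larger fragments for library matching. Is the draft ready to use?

I remember that starting at 50 can weaken fragments above about five times that value, hurting spectra of precursors beyond m/z 250. That concern belongs to the Orbitrap Fusion, though, and even there the evidence is limited and labs' findings are mixed. On a Fusion I would compare starts of 50 and 85 with a standard near 400.

These extracts are going on a Q Exactive, where 50 works. Raising the start would throw away small ions that I need. I will keep 50 and run the draft as written.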